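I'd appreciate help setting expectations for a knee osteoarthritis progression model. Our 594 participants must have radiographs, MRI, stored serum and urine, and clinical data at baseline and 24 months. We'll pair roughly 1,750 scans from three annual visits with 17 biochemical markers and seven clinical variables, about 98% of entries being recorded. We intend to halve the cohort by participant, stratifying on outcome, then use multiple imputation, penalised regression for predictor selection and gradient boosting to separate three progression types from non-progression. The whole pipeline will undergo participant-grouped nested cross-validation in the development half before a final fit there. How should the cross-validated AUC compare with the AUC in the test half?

The two AUCs will differ systematically if some step gives cross-validation information that is unavailable in the test half, so each step needs checking for side effects.

Imputation can weaken or manufacture associations while filling gaps. Here it supplies only about 2% of entries, which would have to be concentrated in a dominant predictor and strongly tied to outcome to matter much. Because it is refitted within the folds, and held-out records should be completed without their outcomes, its effect ought to be small and shared by both estimates.

Repeated scans could let the model recognise individuals, and predictor selection could fit noise. Grouping by participant prevents the former from inflating the score, while nesting the whole pipeline deals with the latter. Stratifying the split merely balances the outcome classes.

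Requiring complete visits and stored specimens favours participants who stay in follow-up, and later scans may partly record progression that has already happened. These features limit claims about forecasting from baseline in new patients, but apply equally to both halves and create no gap between them.

The cross-validated and test AUCs should therefore be similar. Cross-validation may be slightly pessimistic, by roughly 0.01 to 0.02, because each fold trains on fewer than the 297 participants used in the final fit. Sampling noise will probably be larger: each AUC has a rough standard error of 0.03 to 0.04, so a difference of about 0.05 in either direction would be unremarkable, with wider swings for the rarest progression type.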